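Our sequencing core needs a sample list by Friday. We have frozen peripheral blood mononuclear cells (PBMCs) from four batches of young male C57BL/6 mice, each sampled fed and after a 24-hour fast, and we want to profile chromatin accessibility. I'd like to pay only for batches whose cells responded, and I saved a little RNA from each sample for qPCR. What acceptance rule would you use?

The usual rule would demand higher Cpt1a, Slc25a20 and Plin2, and it could disqualify every good batch you have. Those PPARα targets mark fasting in human PBMCs. After a day without food, mouse PBMCs show no convincing increase in the first two and a decrease in Plin2.

Base acceptance on SREBP-1 pathway repression:

1. Assay Srebf1, Insig1 and Scd1, normalizing each Ct to the mean of your references.
2. Compute 2^(−ΔΔCt), where ΔΔCt is fasted minus fed ΔCt for the same mouse.
3. Accept a batch when all three genes are below one at the group level and its records show weight loss, lower glucose and raised ketones. A drop in Plin2 is no reason for exclusion.
4. If a batch clearly fasted but these genes stayed level, hold it while you review baseline feeding, detection limits and cell proportions.

This pattern has not held uniformly across laboratories, so check it on your best documented batch before letting it decide what gets sequenced.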